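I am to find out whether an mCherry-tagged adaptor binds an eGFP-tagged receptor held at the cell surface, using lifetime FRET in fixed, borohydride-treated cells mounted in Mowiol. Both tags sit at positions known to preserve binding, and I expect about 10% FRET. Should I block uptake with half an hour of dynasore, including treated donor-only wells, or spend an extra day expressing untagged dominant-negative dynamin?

The obvious worry is that the tags obstruct binding, but their positions take care of that.

What bothers me is adding a chemical and then assigning every photon to my label. A detector pools all the emitters in its band, so the property it reports belongs to the mixture. Protein spectroscopists meet this when extra emission, probably from ionised tyrosines, makes a buried tryptophan look exposed. My tryptophan would be eGFP, and my second emitter the inhibitor. If that supplies just 15% of the photons at 0.7 ns, I get my entire expected effect with no adaptor bound.

And dynasore does emit, in both channels. It can outlast fixation, permeabilisation, borohydride and rinses, fill the mountant, and drag eGFP's apparent 2.0 ns down to about 0.7. Treated donor-only wells would reveal that without correcting it, since cells of different brightness contain different proportions of drug light.

I'll take the dynamin mutant and verify that uptake stops. Before any use of dynasore, I'd mount empty, untransfected and donor-only wells with and without it and compare raw counts and lifetimes. Either way, I'll accept binding only if acceptor anisotropy drops along with donor lifetime.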